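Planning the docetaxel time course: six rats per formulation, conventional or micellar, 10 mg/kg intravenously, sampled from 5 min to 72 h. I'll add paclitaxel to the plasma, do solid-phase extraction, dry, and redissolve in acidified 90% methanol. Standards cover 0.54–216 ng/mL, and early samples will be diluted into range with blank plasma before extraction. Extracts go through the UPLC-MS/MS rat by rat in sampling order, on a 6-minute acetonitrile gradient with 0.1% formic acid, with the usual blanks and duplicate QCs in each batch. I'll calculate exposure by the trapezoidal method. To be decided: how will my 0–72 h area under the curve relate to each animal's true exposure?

Let's sketch the curve first: it starts in the micrograms per millilitre, falls steeply, and trails off towards the quantification limit. Most of the area lies in the first few hours.

We might worry that docetaxel carries over between injections and lifts that tail. But we dilute the early samples, so nothing injected should exceed about 216 ng/mL. If carryover were roughly 0.1%, it would add at most about 0.2 ng/mL. Even applied across all 72 hours, that is only about 15 ng·h/mL, against a total probably in the low thousands. Our order helps further, because each low sample follows another fairly low one, and the jump between rats runs from low to high. Carryover would need to reach several percent to matter, and our blanks would show that clearly.

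Now we look at the ends of the curve. Late samples may fall below 0.54 ng/mL, but even two days at that level contribute only about 26 ng·h/mL. The first five minutes matter more after a bolus, since concentrations are highest then. We handle that in the usual way, by back-extrapolating to time zero instead of starting from zero concentration. With close early sampling and log trapezoids on the decline, the remaining error should be modest.

Could micelles hide drug from the extraction? They would have to survive dilution in plasma and contact with the sorbent, then carry a substantial fraction through unretained. Ordinary micelles readily give up their drug under those conditions, so we expect to recover it along with the free and protein-bound drug.

Our 0–72 h area should therefore track each animal's true total plasma docetaxel exposure for both formulations, to within roughly 10 to 20% from assay and integration error, with no meaningful inflation from carryover.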